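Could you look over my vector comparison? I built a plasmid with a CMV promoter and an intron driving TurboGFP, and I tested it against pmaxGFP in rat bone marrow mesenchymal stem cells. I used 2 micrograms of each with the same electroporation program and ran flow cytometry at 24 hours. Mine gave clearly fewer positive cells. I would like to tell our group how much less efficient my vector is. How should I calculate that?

You need the same reporter in both vectors before you can calculate it. Simply exchanging pmaxGFP's aggregating GFP for its nonaggregating relative TurboGFP can reduce brightness and percent positive, because faint cells fall below the gate. Your backbone may be perfectly good.

1. Replace the kit plasmid's reporter with your TurboGFP, keeping your translation start context. Call this B, your vector A, and the original pmaxGFP C.
2. Electroporate equal moles of each into your stem cells, and include a nonfluorescent plasmid to set the gate. Repeat on separate days.
3. Calculate A/B and B/C within each day, for both percent positive and intensity.

Give your group A/B, which is the vector effect. B/C is the reporter effect, and your current comparison, A/C, multiplies the two together. If A equals B and both fall below C, the insert explains the gap. If A falls below B, examine the promoter and intron first.

Evidence on the size of the reporter effect is limited, and aggregation is an unproven explanation, so rely on your own B/C instead of a borrowed correction.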